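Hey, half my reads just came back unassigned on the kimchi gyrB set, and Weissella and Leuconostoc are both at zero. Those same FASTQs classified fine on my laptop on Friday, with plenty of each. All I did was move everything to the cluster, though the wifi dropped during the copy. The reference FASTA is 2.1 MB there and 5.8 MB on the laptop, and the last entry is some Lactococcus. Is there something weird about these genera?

Those genera are fine. Your reference FASTA almost certainly got cut off when the wifi dropped. If it's alphabetical, ending at Lactococcus loses both Leuconostoc and Weissella.

1. Copy it again with rsync, which you can simply rerun if the connection drops.
2. Compare checksums on both machines with md5sum (md5 on a Mac). Check the FASTQs and any taxonomy file too, since they shared that transfer.
3. Rebuild any index or trained classifier made from the short file, and clear cached results.
4. Rerun classification, or the whole pipeline if any FASTQs were damaged.

Discard the first cluster results entirely, as some reads may have been assigned to the wrong relatives. If the new run still differs from Friday's despite matching checksums, compare software versions and confidence thresholds.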